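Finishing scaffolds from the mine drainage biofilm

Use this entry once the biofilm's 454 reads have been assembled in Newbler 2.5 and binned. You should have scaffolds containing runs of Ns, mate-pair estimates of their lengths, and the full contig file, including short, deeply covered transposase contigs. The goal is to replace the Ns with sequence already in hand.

Most people first paste a contig between the flanks, which duplicates any overlapping bases.

1. Search each flank's last 1,000 bases against all contigs with BLASTN, because Newbler's overlaps can span hundreds of bases.
2. Keep correctly oriented hits entering the gap above 95% local identity, even with mismatching repeat tips. Such tips often belong to another copy's locus, so demanding complete agreement loses real joins.
3. Inspect the alignment and discard those tips, preserving the unique flank, or you will insert sequence from elsewhere.
4. Build the consensus last, so each overlap appears once.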